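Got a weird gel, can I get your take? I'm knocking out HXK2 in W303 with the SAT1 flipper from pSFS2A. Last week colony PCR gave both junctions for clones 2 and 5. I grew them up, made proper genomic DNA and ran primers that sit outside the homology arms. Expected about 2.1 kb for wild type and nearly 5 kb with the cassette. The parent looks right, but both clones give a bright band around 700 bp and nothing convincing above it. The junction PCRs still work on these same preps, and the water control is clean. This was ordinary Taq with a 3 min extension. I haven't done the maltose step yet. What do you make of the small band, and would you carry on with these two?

The 700 bp band is very probably your deletion with the cassette already flipped out, and I'd carry on with both clones. Taking the 1.46 kb HXK2 ORF from 2.1 kb and adding a small FRT scar gives almost exactly that size.

The MAL2 promoter driving FLP can leak without maltose, and losing HXK2 weakens glucose repression, which probably makes it leakier. Your cultures would then be mixtures. Cells retaining the cassette give the junction products, while the short, flipped allele easily outcompetes a 5 kb product that is already a stretch for Taq in three minutes. Mispriming is much less likely, since the parent lacks the band.

You can probably skip the maltose step:

1. Freeze both clones and sequence the 700 bp band. HXK2 flanks joined by a single FRT site, plus any vector sequence you carried along, will settle it.
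2. Streak or dilute the cultures onto plain YPD and grow for two days at 30 °C.
3. Patch about 50 colonies per clone onto YPD with and without 10 µg/mL nourseothricin, checking that this dose stops the parent. The 100 µg/mL usual for natMX may not suit this cassette.
4. Test a few sensitive colonies. You want the 700 bp band, no 2.1 kb band and neither cassette junction. Check that an internal HXK2 PCR is negative too, with the parent as the positive control.
5. Restreak and freeze one verified isolate from each clone, giving you two independent knockouts.

If everything is still resistant, passage once or twice without drug and replica plate a few hundred colonies. An overnight in YP with 2% maltose is the fallback, though W303 may grow poorly on it.

If you also want a marked stock, patch it on plates with 10 or 75 µg/mL nourseothricin and scrape cells straight into 15% glycerol, since W303 carrying this cassette grows poorly in broth with the drug. Verify it by the junction PCRs. Expect some 700 bp product even then, because excision continues as the cells grow.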